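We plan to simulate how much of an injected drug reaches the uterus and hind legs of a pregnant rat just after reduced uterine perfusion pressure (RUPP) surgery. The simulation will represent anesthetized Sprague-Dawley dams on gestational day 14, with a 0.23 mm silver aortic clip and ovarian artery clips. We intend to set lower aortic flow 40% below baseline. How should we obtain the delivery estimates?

**Fault:** The flow input is about four times too high. In the first minutes, this clip removes about 85% of downstream aortic flow, although the model is associated with a 35–40% reduction.

**Correct the input:** Start from clipped flow = 0.15 × baseline flow. Aortic flow supplies the legs as well as the uterus, so uterine delivery needs its own flow estimate.

**Confirm it:** In a few steadily anesthetized dams, record with a downstream probe for ten minutes before clipping and five afterward. Identically dissected shams with a clip on fat should hold steady. Flow may partly recover, so later time points need their own measurements.

**If the animals must match the planned input:** Practical experience suggests starting near 0.43 mm. Adjust against the probe and recheck blood pressure, since hypertension may not follow.

**If the legs should keep their supply:** Leave the aorta unclipped, put 0.10 mm clips on both uterine and both ovarian arteries, and simulate that preparation.

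For the surgery as described, replace 0.60 with 0.15 before calculating delivery.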